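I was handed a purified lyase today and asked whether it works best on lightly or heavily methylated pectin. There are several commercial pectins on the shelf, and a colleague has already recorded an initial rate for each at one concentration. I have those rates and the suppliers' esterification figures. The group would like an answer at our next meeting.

These bottles may also differ in chain length, which can predict rates better than methylation does. I will measure their sizes by size-exclusion chromatography, verify their methylation, and compare only size-matched products. Failing that, I need about fifteen pectins to fit size and methylation together.

One concentration is also too few. Methylation often alters Km much more than Vmax, so a preference can fade or flip as substrate increases. I will assay matched pectins across 0.01–2 mg/mL, fit v = Vmax·S/(Km + S), and compare Km and Vmax/Km before answering.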